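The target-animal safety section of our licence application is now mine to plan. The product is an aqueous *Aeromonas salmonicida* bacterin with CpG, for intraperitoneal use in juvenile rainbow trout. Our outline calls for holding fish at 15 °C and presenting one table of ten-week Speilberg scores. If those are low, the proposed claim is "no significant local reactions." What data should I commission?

That table could make a reactive product look harmless, since it mainly reflects adhesions. Three weeks after injection, this bacterin commonly leaves pigment spots in trout when given plain, and with CpG it distends most abdomens with fluid. Scores nevertheless stay low, and the distension disappears by week ten.

I'll commission blinded examinations of our formulation at both times, against buffer-injected and uninjected fish. We'll retain Speilberg, add separate 0–3 pigment and adhesion grades, and document distension and fluid independently. I'll word the safety claim from those combined records.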